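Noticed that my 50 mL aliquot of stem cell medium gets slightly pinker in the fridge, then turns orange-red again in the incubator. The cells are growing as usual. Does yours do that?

That's normal for bicarbonate-buffered medium containing phenol red. In the fridge, carbon dioxide escapes into the tube's headspace and out whenever you open it, so the pH rises and the medium turns pinker. In the incubator, carbon dioxide dissolves back in and restores the orange-red color. With your cells growing as usual, there's nothing to fix.

You may notice it more as the tube empties. Keeping the cap tight and using smaller, fuller aliquots will limit the shift, and warming only what you need that day helps preserve the growth factors. I'd only replace an aliquot if it turned cloudy, went yellow without cells, or stayed purple after an hour or two in a dish in the incubator.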